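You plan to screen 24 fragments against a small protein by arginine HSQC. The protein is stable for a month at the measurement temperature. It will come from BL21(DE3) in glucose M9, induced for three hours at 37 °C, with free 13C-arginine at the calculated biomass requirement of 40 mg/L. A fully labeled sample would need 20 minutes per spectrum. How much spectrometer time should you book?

Model answer: Decay in the sample queue is the obvious concern, but a month of stability disposes of it.

The timetable rests on an enrichment that has been calculated from demand, in an organism with its own supply. Whenever cells keep making a compound, or spend the added portion on things left out of the sum, less label reaches the product than predicted.

BL21(DE3) makes its own arginine, and feedback inhibition does not guarantee that the calculated dose will replace it. The eight hours implied by full labeling could therefore be far too short. At half the assumed enrichment, equal signal-to-noise takes four times as long, and keeping the original timetable could mean missing hits.

Incorporation can follow an S-shaped curve, low until about 40 mg/L and above 85% at 80–120 mg/L, even with glucose and ammonium available. The cause is unsettled and other laboratories report mixed results, so raise the dose to 100 mg/L and measure before booking. Compare HSQC heights with those of a concentrated unlabeled reference. The labeled fraction is roughly 0.011 × R/s, where R is the labeled-to-reference ratio for arginine Cδ peaks and s is that for methyl peaks. Divide eight hours by the square of this fraction. At 85%, book about eleven hours, plus sample changes.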